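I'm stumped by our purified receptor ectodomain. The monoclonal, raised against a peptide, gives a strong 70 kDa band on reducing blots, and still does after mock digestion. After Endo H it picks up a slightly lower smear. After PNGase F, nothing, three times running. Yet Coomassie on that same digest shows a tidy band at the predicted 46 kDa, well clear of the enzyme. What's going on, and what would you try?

My best bet is that PNGase F is changing the epitope. It converts each glycosylated asparagine to aspartate, whereas Endo H leaves the asparagine intact with one GlcNAc attached. An antibody raised against an unmodified peptide can tolerate a glycan yet fail when that residue becomes negatively charged. Your tidy 46 kDa band argues against degradation or sample loss.

The other plausible cause is that the deglycosylated protein transfers or binds to the membrane poorly. I'd work through it in this order:

- Stain a blot of mock and digested protein with Ponceau S, using 1 to 2 µg per lane. A visible 46 kDa band rules out transfer. If it's missing, stain the gel afterwards and use a second membrane to see whether it stayed behind or passed through, then adjust the transfer time.
- Check the immunogen for an N-glycosylation site, meaning an asparagine with serine or threonine two residues later and no proline between them. Finding one would strongly support this explanation.
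- For a direct test, order the peptide in its asparagine and aspartate versions. Preincubate the antibody with a roughly 100-fold molar excess of each, then probe untreated protein. Only the asparagine version should block the signal.

If there's no site in the peptide and transfer is fine, check whether the epitope lies near a terminus. A contaminating protease could clip it off with little change in size, so try fresh enzyme with protease inhibitors. Mass spectrometry of the band can help resolve either case.

For routine detection after PNGase F, use an antibody against another region or a tag, if there is one. If you only need to show deglycosylation of the purified protein, your Coomassie gel already does that.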